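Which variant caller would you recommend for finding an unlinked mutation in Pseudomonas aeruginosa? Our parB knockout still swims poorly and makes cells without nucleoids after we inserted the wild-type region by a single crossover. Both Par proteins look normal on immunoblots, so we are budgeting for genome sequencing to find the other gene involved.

There may be no other gene. Normal-looking ParA and ParB levels do not guarantee rescue of segregation or swimming in an integrant, so you could end up chasing irrelevant variants. That observation has limited support, but you can test it directly. Resolve the duplication by counterselection, rebuilding with sacB if necessary. Verify by PCR and sequencing that one wild-type locus remains without vector, then repeat both assays beside the parent and knockout. If the defects disappear, they map to the replaced region. If they persist, sequence the genome.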